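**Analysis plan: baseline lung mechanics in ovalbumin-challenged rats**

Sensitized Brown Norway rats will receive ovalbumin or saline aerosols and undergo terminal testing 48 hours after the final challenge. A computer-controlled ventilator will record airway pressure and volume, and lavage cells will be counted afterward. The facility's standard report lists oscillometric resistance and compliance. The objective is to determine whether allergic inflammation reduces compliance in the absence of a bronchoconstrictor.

Lungs will be degassed before the loop that supplies the primary outcome. In mice allergic to dust mite, this reveals a compliance loss of roughly a third, where oscillometry and partial loops show only a few percent. That evidence is limited to mice, so a pilot will compare all three maneuvers and confirm suitable timings and pressures for rats.

Once the smaller maneuvers are complete, deeply anesthetized animals will receive 100% oxygen for about five minutes, followed by about five minutes of tracheal occlusion. Lungs will be taken slowly to 40 cmH₂O and then down to −10 cmH₂O. Full-range compliance will be ΔV/ΔP within one linear deflation window, provisionally 3–7 cmH₂O. Recordings with leaks or incomplete gas absorption will be excluded.

Group size will be approximately 16(SD/Δ)², using the pilot's standard deviation and deficit. Differences will be reported by maneuver, with confidence intervals. Null findings from oscillometry or partial loops will not be interpreted as normal compliance, and a full-range deficit will not be taken as proof of remodeling.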